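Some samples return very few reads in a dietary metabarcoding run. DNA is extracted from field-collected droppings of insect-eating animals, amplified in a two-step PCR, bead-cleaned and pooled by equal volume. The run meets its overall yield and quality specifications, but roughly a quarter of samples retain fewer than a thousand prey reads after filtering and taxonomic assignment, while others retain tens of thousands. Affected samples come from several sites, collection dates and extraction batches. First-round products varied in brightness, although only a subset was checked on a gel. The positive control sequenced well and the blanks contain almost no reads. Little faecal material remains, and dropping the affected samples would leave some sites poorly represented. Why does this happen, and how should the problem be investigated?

The likeliest cause is uneven amplification carried through by equal-volume pooling, so weak libraries get few reads. Before using more material, compare each sample's read counts at every pipeline stage.

- Few raw reads indicate a weak library, usually from faecal inhibitors or scarce, degraded prey DNA. Quantify the individual libraries, then re-pool at equal molarity and resequence those with a clear product.
- Heavy losses at trimming or length filtering suggest primer dimers. Repeat the bead clean at about 0.8 to 0.9 times the sample volume, checking that the amplicon survives.
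- Plenty of good reads but few prey suggest predator or fungal DNA, or reference gaps. Identify the dominant sequences, then consider deeper sequencing, a predator blocker, different primers or a broader database.

For libraries with little product, test about eight poor extracts and two good ones neat and diluted fivefold and tenfold, with a parallel set spiked with control DNA. Improvement on dilution or a suppressed spike shows inhibition, so dilute or clean the extracts and add BSA at about 0.4 µg/µl. If only the spiked reactions work, template is probably scarce, so pool triplicate PCRs with three to five extra cycles, alongside blanks. If that fails, try a second arthropod marker of similar length, since even universal primers can fit some prey poorly. If it recovers prey, check your original primers against reference sequences for those groups, especially at the 3′ ends, and use better-matched primers across all samples if needed.

Re-extract only as a last resort. Before dropping any sample, check its rarefaction curve, since several hundred reads may capture the main prey.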